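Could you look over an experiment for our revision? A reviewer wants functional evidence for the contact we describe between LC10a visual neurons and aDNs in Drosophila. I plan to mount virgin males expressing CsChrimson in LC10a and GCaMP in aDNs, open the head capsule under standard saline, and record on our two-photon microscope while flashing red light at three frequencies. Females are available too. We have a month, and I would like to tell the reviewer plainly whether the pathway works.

Add a second recording with inhibition blocked. In these males, inhibition hides the aDN response to LC10a, so you can expect flat traces in standard saline even when stimulation works.

1. Feed the flies 1 mM all-trans-retinal, and raise some siblings without it.
2. Focus on the aDN dendrites where LC10a contacts them. Analyze axons separately, since the response is clear only in dendrites.
3. Record in saline during four 5 s trains, 20 s apart, of 10 ms, 630 nm pulses at 40 Hz.
4. Bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626. This is the decisive step. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors.
5. Leave both drugs on and repeat the recording in the same dendrites. Also test 300 µM picrotoxin with 50 µM CGP54626, which gives a larger response.
6. Run vehicle-only flies, and give the drugs to the retinal-free siblings. Picrotoxin can bring on spontaneous activity, so count only responses that are locked to the light and missing from these controls.
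7. Analyze females on their own. They lack the contact and give no evoked response even with the drugs.

If males stay silent at the higher dose, check your stimulation in AL5a, which LC10a drives strongly without drugs, and call the aDN result inconclusive.

I expect the revealed signal to be crossing the direct contact. I would change my mind if silencing an intermediate neuron abolished it while LC10a remained just as responsive, so plan a separate test before using the word monosynaptic. A bath also cannot tell you where the inhibition acts or through which receptor.

Spend the month on the paired recordings, and present a response that passes the controls to your reviewer as a pathway revealed by disinhibition.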